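Dear student,

Seeing a protein linger in yeast engineered to destroy it on cue, you might hastily conclude that the cells need more of the receptor that recruits the disposal machinery. Yet very high receptor levels can worsen removal, possibly because target and machinery end up on separate receptors. What carries over to other work is that a benefit cannot be extrapolated indefinitely: abundance can open a route to failure.

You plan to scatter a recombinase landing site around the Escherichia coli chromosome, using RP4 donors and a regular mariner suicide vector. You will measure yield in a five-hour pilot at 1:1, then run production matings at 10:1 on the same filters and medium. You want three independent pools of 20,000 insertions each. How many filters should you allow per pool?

Your donors correspond to that receptor, and your calculation would extrapolate from a modest supply to a lavish one. Even assuming the pilot's yield per filter may be optimistic. All three pools could fall short together, so their agreement would give no warning.

Unlike the yeast problem, yours has an established cause and a specific defence. Regular suicide vectors lack entry exclusion, so excess donors mate repeatedly with the same recipients and can kill them. The RP4 gene trbK protects recipients when expressed from the DNA they receive.

Add it inside the transposon with a promoter and ribosome-binding site, remembering that it will persist and may hinder later RP4 deliveries to your landing site. Pilot both vectors at 1:1 and 10:1 in triplicate, with a donor-free survival control. Then divide 20,000 by the unique insertions per filter in the condition you will actually use, and round up.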